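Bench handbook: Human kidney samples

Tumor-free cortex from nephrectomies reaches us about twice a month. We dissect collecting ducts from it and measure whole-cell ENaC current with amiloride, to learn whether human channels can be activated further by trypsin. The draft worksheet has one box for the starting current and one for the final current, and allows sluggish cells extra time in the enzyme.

Extra time for sluggish cells invites bias. In mouse collecting ducts, current rises unprompted, and trypsin responses wane after roughly 3–5 minutes.

1. Pilot the timing, which is unverified for human tissue, and adjust it for all cells beforehand.
2. Cycle amiloride every two minutes throughout to track ENaC current.
3. Start trypsin at zero and always read at +3 minutes, ahead of the decline.
4. Divide by the −1 minute reading to allow for different starting currents.
5. Subtract the mean ratio of identically timed, mock-treated collecting duct cells to remove drift.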